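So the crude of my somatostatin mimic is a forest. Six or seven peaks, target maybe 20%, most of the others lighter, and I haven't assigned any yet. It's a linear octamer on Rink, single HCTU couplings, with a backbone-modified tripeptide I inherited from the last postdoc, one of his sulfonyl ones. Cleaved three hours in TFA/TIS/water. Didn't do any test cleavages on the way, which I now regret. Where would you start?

I'd start by assigning the peaks from your LCMS, because the mass differences should locate the bad step. My bet is incomplete coupling of the tripeptide or the residue after it, followed by breakdown of the block, then ordinary deletions.

1. Subtract each mass from the target. Missing the whole tripeptide means it coupled poorly, while missing the next residue means it was hard to extend. Retaining only part of the block suggests an impurity or fragmentation. Losses elsewhere point to the single couplings. Among heavier peaks, plus 56 is tert-butyl, and plus 44 is usually the Trp(Boc) carbamic acid, which clears in dilute aqueous acid.

2. Run LCMS and NMR on the inherited block, and get its exact identity from his notebook. Sulfonamides, sulfamides and azasulfuryl peptides differ in stability, and an acidic backbone NH can cause side reactions on activation. A block with an unsubstituted central azasulfurylglycine (NH-NH-SO2) can transfer just its N-terminal residue, leaving the peptide light by 94 Da plus the block's C-terminal residue mass.

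3. Put a milligram in your cleavage cocktail and sample at 30 minutes and three hours. Separately, activate a little with HCTU and base, then quench with benzylamine. You want an intact backbone in the first test and the intact amide in the second.

4. If the block passes, repeat at about 0.025 mmol on low-loading Rink. Couple 1.5 to 2 equivalents of block with DIC and Oxyma overnight, double couple the later residues with 4 equivalents, and cap with acetic anhydride. Take test cleavages before the block, after it and one residue later, checking before you cap.

5. If acid is the culprit, cleave for about an hour, or use Sieber resin with more labile side-chain protection. If activation destroys the block, longer coupling won't help and omitting base is no safeguard, so protect the acidic NH or form the sulfonyl linkage last in solution. For azasulfurylglycine, use temporary Fmoc on the sulfonyl-bound hydrazide nitrogen, with Alloc on the N-terminus.

Meanwhile, purify what you have, since 20% may give enough for a first assay. If it contains cysteines, treat an aliquot with TCEP first, as some peaks may merge, and add 2.5% EDT to future cleavages.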